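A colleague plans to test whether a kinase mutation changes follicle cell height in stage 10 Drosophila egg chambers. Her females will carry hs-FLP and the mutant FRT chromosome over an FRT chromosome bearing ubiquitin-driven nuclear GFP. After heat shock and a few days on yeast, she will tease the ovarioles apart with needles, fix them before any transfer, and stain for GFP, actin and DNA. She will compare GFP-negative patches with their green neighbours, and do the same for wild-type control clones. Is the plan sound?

Yes, she can score these clones in the usual way.

Late follicle cell clones deserve a second look when they are marked by MARCM with actin-Gal4 and tub-Gal80. In one set of those stocks, fixed and stained for GFP, some follicle cells show apparently leaky signal from stage 6 onward. Counting them as mutant can dilute a phenotype, so late stages then need matched FLP-free controls that stay dark.

Her GFP, however, is expressed directly from a ubiquitin promoter, and mutant cells are those that lose it through recombination. Neither Gal4 nor Gal80 takes part. Whatever causes the MARCM leak, the stage limit does not apply to her flies, and marker loss is workable at stage 10.

She should follow the ordinary routine for negatively marked clones:

1. Induce mutant and control clones under the same conditions.
2. Separate the ovarioles gently, as planned, and use 1000 µl tips once they are fixed. This reduces, but does not abolish, the damage that can remove GFP and other proteins from normal cells.
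3. Select stage 10 chambers and locate patches without nuclear GFP.
4. Look for the brighter twin spot, disregarding polar and stalk cells, which are naturally bright.
5. Discard patches with condensed DNA and diffuse nuclear signals. Damaged cells often look healthy, so also question leftover GFP or dim adjacent nurse cells. Identically handled ovaries unable to form clones provide a reference for damage.
6. Measure height in the accepted clones and nearby green cells, and compare that difference with the one for control clones.

Her design already includes the right marker and handling for this routine. She should set up the cross and score stage 10 as proposed.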